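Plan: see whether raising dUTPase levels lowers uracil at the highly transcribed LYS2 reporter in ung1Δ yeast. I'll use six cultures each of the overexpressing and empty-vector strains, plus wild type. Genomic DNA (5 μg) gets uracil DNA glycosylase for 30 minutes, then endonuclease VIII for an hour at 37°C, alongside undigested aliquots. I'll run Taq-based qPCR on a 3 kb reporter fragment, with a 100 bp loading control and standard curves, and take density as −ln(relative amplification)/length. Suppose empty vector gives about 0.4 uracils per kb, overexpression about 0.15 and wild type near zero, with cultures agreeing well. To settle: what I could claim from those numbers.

The proposed densities can first be converted back into measurements. Over 3 kb, 0.4 uracils per kb means 1.2 per strand and about 30% surviving amplification, while 0.15 means about 64%. Both lie in a useful range, and they differ by roughly one cycle at ideal efficiency, which six agreeing cultures can resolve. Taq copies through uracil, so the undigested aliquots are valid references.

One concern is that the density reflects the primers and fragment length. Long amplicons do amplify less efficiently, but each digest is compared with its own undigested DNA using the same primers, and the standard curves account for efficiency. A remaining calibration error would scale both strains similarly, whereas erasing the result would take a roughly twofold, strain-specific error in the digested-to-undigested ratio. Nothing here suggests one. The 100 bp control loses only about 4% at the higher density, a slight underestimate. Uneven uracil placement could affect the absolute values, so they are best treated as estimates for this fragment.

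Endonuclease VIII also cuts oxidised pyrimidines and existing abasic sites, but the near-zero wild type argues that these, and nonspecific nicking, contribute little.

Overexpression might also lower uracil indirectly by reducing reporter transcription. That would probably require a substantial fall in expression, which is not expected from dUTPase and is easily checked by RT-qPCR.

The numbers would therefore support the claim that raising dUTPase lowers detectable uracil in this LYS2 fragment by about 60% in ung1Δ cells, from roughly 0.4 to 0.15 per kb of strand. Since dUTPase acts on free dUTP, this points to incorporation of dUTP as a major source. The remainder cannot be assigned to cytosine deamination, because dUTP depletion may be incomplete. Claiming that the effect is specific to highly transcribed DNA would need a repressed reporter or a quiet locus for comparison.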